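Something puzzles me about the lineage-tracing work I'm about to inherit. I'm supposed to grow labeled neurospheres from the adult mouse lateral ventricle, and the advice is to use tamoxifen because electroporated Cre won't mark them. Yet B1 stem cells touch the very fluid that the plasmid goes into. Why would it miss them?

Why sphere founders escape is unsettled, but I know that the delivery route selects the cells. In young adult males, electroporating the striatal wall mainly marks quiescent surface cells and yields no labeled spheres, with GFAP, Nestin or CAG promoters. It does yield a few olfactory bulb neurons, perhaps from a separate lineage or a few conventional stem cells.

Tamoxifen works either way. I'll accept labeling across the niche, gavage GFAP-CreERT2 reporter mice twice at our approved dose, and culture the dissociated wall in 20 ng/ml EGF seven days later.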